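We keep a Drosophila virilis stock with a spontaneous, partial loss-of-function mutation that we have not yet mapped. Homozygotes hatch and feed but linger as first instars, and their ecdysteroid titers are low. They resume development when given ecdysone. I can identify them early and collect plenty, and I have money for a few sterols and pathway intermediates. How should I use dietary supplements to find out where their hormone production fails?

Most people would add cholesterol, count second instars and blame sterol supply if the count beats vehicle. However, weakened enzymes still make more hormone when given more substrate. That can carry most larvae through one molt even when the entire pathway is impaired, so this endpoint pulls the diagnosis toward supply.

1. Give mutants and controls vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone in replicate vials. Add 5β-ketodiol and 5β-ketotriol if available. Start cholesterol at 40 µg per ml of food.
2. Include a true supply defect for reference. D. melanogaster with npc1a knocked down in the prothoracic gland arrests in the first instar but develops normally on cholesterol.
3. Record the percentage in each instar, and body size, just before controls pupariate. That is day 5 at 25°C for melanogaster, but virilis is slower, so follow its own controls. Keep the cholesterol groups to see whether they finish development.
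4. From third-instar fractions, calculate (precursor − vehicle)/(ecdysone − vehicle). This comparison matters most. Values near one indicate full rescue, whereas small, stalled second instars show only partial compensation. No cutoff is validated, so weigh differences against variation between vials. If ecdysone yields few third instars, fix that first.
5. Read the compounds in pathway order. Essentially normal development on cholesterol suggests faulty uptake or trafficking. An abrupt rise marks the last limiting step, although earlier ones may also be impaired. Progressive improvement suggests broadly reduced activity. Without late intermediates, you cannot separate that from a block after 7-dehydrocholesterol.
6. Measure nvd, spok, sro, phm, dib and sad transcripts in dissected, stage-matched ring glands, since a small gland alone lowers whole-body values.

These patterns come from a few melanogaster knockdowns and may not transfer exactly. Dose, uptake or stability could also create a gradient, so treat yours as provisional until the expression data agree.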